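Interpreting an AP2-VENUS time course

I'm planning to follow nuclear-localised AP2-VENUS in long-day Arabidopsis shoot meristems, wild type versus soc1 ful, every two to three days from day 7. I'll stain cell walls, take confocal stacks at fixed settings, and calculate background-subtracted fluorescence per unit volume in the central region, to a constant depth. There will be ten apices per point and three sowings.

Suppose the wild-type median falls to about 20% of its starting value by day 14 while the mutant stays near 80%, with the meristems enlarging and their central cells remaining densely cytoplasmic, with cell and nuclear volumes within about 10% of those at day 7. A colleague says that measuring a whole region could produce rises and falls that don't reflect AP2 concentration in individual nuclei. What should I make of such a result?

Let's start with what the detector counts, which is photons from mature VENUS. Dividing by tissue volume gives us roughly the nuclear concentration multiplied by the fraction of tissue occupied by nuclei, and by how efficiently light gets in and out.

Now suppose AP2 per nucleus never changed. To reach 20%, we would need the nuclear fraction to fall fivefold. Your colleague's mechanism could matter in cells that expand and vacuolate, but ours stay densely cytoplasmic. Even with nuclei 10% smaller and cells 10% larger, we get 0.9/1.1, or about 82% of the starting signal. That could cover the mutant's small dip, but comes nowhere near the wild-type fall. A larger meristem simply contains more similarly packed cells.

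Could we be losing light instead? Doming changes the optical path, and primordia can shade the apex. However, we sample the centre to a constant depth with fixed settings, and the mutant meristems also enlarge while staying bright. We would need about fourfold extra attenuation specifically in wild type, which is implausible for an unobstructed apex. Comparing outer-layer nuclei in the existing stacks would readily expose it.

So we should read this as a real fall, roughly fivefold, in average nuclear AP2-VENUS concentration in wild type, with SOC1 and/or FUL needed for most of that decline by day 14. It does not establish direct repression, or whether every nucleus dims equally. Segmenting some nuclei would answer the latter question, but the regional measurement already supports the main conclusion.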